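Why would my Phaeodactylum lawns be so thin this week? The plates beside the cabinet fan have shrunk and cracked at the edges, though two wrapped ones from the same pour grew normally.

Your plates have almost certainly dried out in the airflow. Shrunken, cracked agar means substantial water loss, which concentrates the salts and leaves the surface too dry for good growth. The two wrapped plates grew normally from the same pour, so the medium is unlikely to be at fault.

Discard the cracked plates and start again from a healthy liquid culture or one of the wrapped lawns. Pour fairly deep, about 25 to 30 mL per 90 mm dish, and dry them only until the surface moisture disappears. Once the inoculum has soaked in, wrap them as you did the two good ones and incubate them away from the fan. If you can't move them, a clear, loosely lidded box will block the draught, though check that it doesn't warm up under the lamps.

You should have normal lawns in the usual time, typically four to seven days from a heavy inoculum. If wrapped plates also grow poorly in that position, measure the temperature and light there, aiming for 18 to 20°C.

If these lawns were meant for transformation, use the wrapped ones or wait for the new batch, since stressed cells could cost you a few weeks waiting on empty selection plates. Wrap those plates too, as they spend much longer in the cabinet.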